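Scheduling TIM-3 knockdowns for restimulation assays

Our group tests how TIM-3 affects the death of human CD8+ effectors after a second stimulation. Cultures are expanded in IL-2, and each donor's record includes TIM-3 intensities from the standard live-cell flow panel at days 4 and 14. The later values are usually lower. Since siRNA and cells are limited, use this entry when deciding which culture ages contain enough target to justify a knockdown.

1. **Measure total TIM-3 alongside surface TIM-3 before dropping any culture age.** Older effectors can contain more protein while displaying less, because much of it lies inside them. Knockdown depletes that pool too, so the standard panel could lead you to discard the cells with the most target.

2. **Prepare two tubes per donor and day.** Reserve cells for lysate, then stain for CD8 and viability before splitting. Choose a fixable dye so that it withstands processing.

3. **Label the exterior in both.** Use saturating anti-TIM-3 for 30 minutes on ice, which limits internalization, and wash.

4. **Fix and permeabilize both to keep them comparable.** Allow about 15 minutes in 2% paraformaldehyde, wash, and try 0.1% Triton for five minutes with clone F38-2E2. Verify that the epitope and dyes tolerate this.

5. **Label the interior in one.** After a serum block, add the same conjugate to the total tube for 30 minutes. The surface tube gets buffer. Wash twice and acquire.

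6. **Control the background.** Process fluorescence-minus-one tubes identically. Also titrate the second stain on unstimulated Jurkat cells, since those tubes miss nonspecific binding inside cells.

7. **Calculate two fold changes per donor.** Divide the late background-subtracted median by the early one, separately for surface and total, because they may move oppositely. A dropping surface/total ratio suggests redistribution inward, but fixation affects binding, so it is not a true fraction.

8. **Verify by whole-cell immunoblot.** The supporting evidence is slim and this flow procedure needs validating. The blot also substitutes for failed staining. Add qPCR for support and confocal imaging for location.

9. **Schedule knockdowns by the total.** Use surface values to plan antibody blockade, which depends on accessible receptor. Neither dim surface staining nor ineffective blockade establishes that TIM-3 is inactive.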